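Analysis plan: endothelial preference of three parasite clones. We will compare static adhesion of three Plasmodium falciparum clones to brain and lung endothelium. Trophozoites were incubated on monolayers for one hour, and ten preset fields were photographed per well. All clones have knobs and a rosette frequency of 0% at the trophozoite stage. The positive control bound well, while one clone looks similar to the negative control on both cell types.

We will analyze the one-hour counts as collected. Short assays can miss adhesion when parasites rosette, probably because surrounding red cells prevent contact, and an overnight start from rings may then help. These clones do not rosette, so that concern does not apply.

For each well, we will divide total bound infected cells by total imaged area, then compare endothelia using independent experiments as replicates. Background-level counts will be reported as no detectable static adhesion. Because experience with these protocols varies among laboratories, the analyst should verify each run's controls before accepting a negative.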